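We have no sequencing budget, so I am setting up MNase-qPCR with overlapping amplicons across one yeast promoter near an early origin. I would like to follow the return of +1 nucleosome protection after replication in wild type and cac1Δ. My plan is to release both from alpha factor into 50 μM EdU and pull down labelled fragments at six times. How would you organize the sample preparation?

I would isolate replicated DNA by density in both strains. Your EdU dose, though fine for wild type, can engage the checkpoint and seriously obstruct S phase in cac1Δ, confounding qPCR as much as sequencing. The evidence is qualitative, but you can compare checkpoint activation and progression with and without label.

Grow cells until uniformly heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Arrest, transfer to light medium and release without EdU. Fix, digest and resolve the purified DNA on CsCl gradients. After dialysis, run your amplicons on replicated heavy-light DNA, using heavy-heavy as the unreplicated reference.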